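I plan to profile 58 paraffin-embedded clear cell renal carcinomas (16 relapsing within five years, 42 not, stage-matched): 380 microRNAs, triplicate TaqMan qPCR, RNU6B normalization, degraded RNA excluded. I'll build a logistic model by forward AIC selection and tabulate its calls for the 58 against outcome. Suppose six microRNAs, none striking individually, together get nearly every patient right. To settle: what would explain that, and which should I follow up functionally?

Suppose the six microRNAs later fail in new patients, although the RNA was sound, the triplicates agreed and the stages were matched. Those checks protect the measurements and the comparison. None examines the final step, in which the same 58 outcomes choose the markers, set their coefficients and grade the predictions.

To explain the result, chance would have to separate 16 relapses from 42 other patients almost perfectly. With 380 candidates, there are roughly four trillion possible sets of six, and fewer than three relapses per selected marker. Forward selection explores only some of these, but at each step it picks whichever of hundreds of candidates best repairs the remaining errors. AIC offers little restraint, since a useless variable beats its penalty about 16% of the time. Even allowing for correlation among microRNAs, nearly perfect classification is well within reach of noise. Individually unimpressive markers that excel together are just what this procedure produces, so the pattern is no evidence of biological cooperation.

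RNU6B could also vary with block age or tissue composition, shifting all normalized values together. That would have to track relapse strongly to explain the accuracy, and many microRNAs would then look striking individually, which is not the case.

The likeliest explanation is overfitting, and none of the six yet merits functional work. The entire procedure, including filtering and selection, should be repeated within each cross-validation fold, and also run on shuffled outcomes to show how often noise fits equally well. Cross-validating only the chosen six would preserve the bias. Held-out accuracy will probably fall to around or below the 72% obtained by predicting no relapse for everyone. Real prognostic signal remains possible, but follow-up should be reserved for microRNAs that recur across resamples and hold up in an independent cohort.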